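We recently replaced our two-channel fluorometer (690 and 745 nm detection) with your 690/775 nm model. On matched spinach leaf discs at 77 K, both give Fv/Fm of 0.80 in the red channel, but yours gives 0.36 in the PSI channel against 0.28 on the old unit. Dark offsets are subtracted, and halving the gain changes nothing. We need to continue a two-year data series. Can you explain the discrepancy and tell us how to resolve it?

The likeliest cause is wavelength, with both units working correctly. PSII's highly variable emission has a long tail that outlasts the PSI band, so leaf Fv/Fm is lowest near 750 nm and rises again towards 775 nm. About 15% more of the signal coming from PSII would explain your result. Your old channel is the purer one, though it also contains some PSII emission.

1. Confirm this by measuring both bands on one instrument or a spectrograph. If the gap disappears, check the filters for red leakage.
2. For the best continuity, ask us whether your unit can take a 745 nm filter matching the old bandwidth.
3. Otherwise, run about 20 matched disc pairs spanning your treatments on both units and fit a conversion. Don't simply subtract 0.08, because the gap varies with the sample.

Keep the old unit until the overlap is validated, and flag the changeover in your series.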